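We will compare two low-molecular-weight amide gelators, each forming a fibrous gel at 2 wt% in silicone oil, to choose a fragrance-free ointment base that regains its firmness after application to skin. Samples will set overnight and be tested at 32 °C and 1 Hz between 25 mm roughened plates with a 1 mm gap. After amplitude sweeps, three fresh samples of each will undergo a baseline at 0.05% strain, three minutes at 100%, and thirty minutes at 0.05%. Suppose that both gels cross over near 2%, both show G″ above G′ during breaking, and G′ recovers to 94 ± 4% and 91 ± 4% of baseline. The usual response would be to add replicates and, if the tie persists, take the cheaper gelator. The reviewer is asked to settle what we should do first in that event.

Your three-point difference is small against the scatter, so more replicates look natural. But if those errors are standard deviations, resolving it would take roughly 28 samples per gel at conventional power, and a user would be unlikely to feel the difference between 94% and 91%. I would rather ask whether the tie means what you need it to mean.

Wall slip can imitate breakdown and recovery, though your roughened plates make that less likely. The 0.05% probe is forty times below the crossover, so it should not disturb rebuilding, and 32 °C suits skin. Nor did the gels simply fail to yield, since 100% is fifty times the crossover strain and G″ exceeded G′.

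Yielding, however, does not tell you how much structure was destroyed. At 100% and 1 Hz, the plate rim moves just 1 mm either way across your 1 mm gap, with a peak shear rate of about 6 per second. Assuming a finger moves at 10 cm/s over a 0.1 mm film, rubbing gives about 1,000 per second and carries material through hundreds of film thicknesses per stroke. That difference matters for fibrous gels. A modest oscillation may only separate intact clusters, which readily reconnect, whereas sustained shear can break, align and bundle the fibres. Rebuilding may then require dissolution and regrowth, which can be very slow for an amide in silicone oil at skin temperature. Your gels could therefore tie in this test and differ greatly in use, and replication would not reveal it.

So first repeat the recovery test on fresh samples with a breaking step that resembles application, say a minute of continuous shear approaching 1,000 per second, using a narrower gap to help keep the sample in place. Compare recovered G′ over the same thirty minutes, and take the cheaper gelator if both still recover well. I am confident this is the more useful next experiment, although it may not separate them.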